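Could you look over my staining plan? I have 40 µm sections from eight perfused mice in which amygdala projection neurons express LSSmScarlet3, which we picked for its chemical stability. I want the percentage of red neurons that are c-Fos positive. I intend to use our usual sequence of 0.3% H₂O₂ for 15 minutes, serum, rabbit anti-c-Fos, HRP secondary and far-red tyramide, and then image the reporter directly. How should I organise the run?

Take out the peroxide step first. That exposure can erase LSSmScarlet3 fluorescence, and with it your denominator. Resistance to acid and denaturants does not imply resistance to peroxide.

1. Try c-Fos without amplification. Wash in PBS three times for 5 minutes, block for an hour in 5% normal serum with 0.3% Triton X-100, and follow your primary with a far-red anti-rabbit secondary.
2. If that is too faint, pilot tyramide with no peroxidase block. Well-perfused brain may not need one, which you can check by developing a section without the HRP secondary. Keep development short, since survival in the buffer's roughly 0.0015–0.003% peroxide is not established.
3. If background forces you to block, identify the neurons with a validated, non-rabbit antibody against the reporter, or photograph them beforehand and register the images.

Before committing all eight brains, image one field before and after the complete procedure with unchanged settings, and do likewise for a buffer-only section. Divide final by initial background-subtracted intensity, and confirm that faint neurons have not dropped out.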